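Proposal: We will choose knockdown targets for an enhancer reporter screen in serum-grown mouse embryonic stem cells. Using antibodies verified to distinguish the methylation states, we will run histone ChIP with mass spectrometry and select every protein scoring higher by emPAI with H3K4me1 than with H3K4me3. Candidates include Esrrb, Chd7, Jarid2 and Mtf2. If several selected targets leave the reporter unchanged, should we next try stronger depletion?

Review: Antibody cross-reactivity would be the usual suspect, but your validation covers that. I am more concerned that a single marker comparison decides what counts as a target. A rule that separates two familiar classes can also admit a third that nobody considered when devising it. The antibody CC1, for instance, identifies myelin-forming cells in healthy spinal cord, yet after injury it can label neurons too, which then swell the count.

Your third class is proteins spread around repressed promoters, including the Polycomb PRC2 subunits Jarid2 and Mtf2. They are likely to enter the screen as enhancer binders, and you could spend months improving knockdowns of proteins that never belonged on the list.

A pulldown reports the marks on all the chromatin a protein occupies, however its peaks are annotated. Broad Polycomb regions carry similarly little of both marks, so the scores nearly tie, and in these cells PRC2 tips toward H3K4me1. Revisit the list before depleting harder. Write the H3K4me3/H3K4me1 ratio beside each call, flag every PRC1 and PRC2 subunit as unreliable, and mark other near ties as ambiguous. Where ChIP-seq exists, inspect both marks across the bound regions and several kilobases of flank. Reserve stronger depletion for targets whose enhancer calls survive.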